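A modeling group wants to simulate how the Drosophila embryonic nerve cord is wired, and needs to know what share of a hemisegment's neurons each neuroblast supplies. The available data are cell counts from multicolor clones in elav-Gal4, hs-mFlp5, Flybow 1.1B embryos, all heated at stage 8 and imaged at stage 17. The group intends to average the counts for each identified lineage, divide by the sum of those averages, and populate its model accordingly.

First add a separate stage 11 shock cohort to complement stages 5–8. Recombination apparently follows delamination, and often the first division, so early shocks undersample late lineages and omit first-born neurons.

A lineage's share is N/ΣN. Absent lineages shrink that denominator, inflating the remaining shares. Each clone also shows only C = N − m neurons, where m counts those left unmarked. Take early lineages from the early cohort and late ones from the late cohort, estimate m from dye-labeled references, and calculate (C + m)/Σ(C + m). Because the timing is inferred, check coverage and flag lineages still missing.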